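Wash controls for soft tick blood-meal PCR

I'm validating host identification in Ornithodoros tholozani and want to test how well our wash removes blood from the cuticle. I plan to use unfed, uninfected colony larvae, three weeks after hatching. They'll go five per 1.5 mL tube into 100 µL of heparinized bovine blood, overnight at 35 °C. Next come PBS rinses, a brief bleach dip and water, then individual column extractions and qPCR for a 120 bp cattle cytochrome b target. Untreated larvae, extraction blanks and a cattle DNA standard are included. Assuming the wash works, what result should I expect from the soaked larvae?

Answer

A working wash gives you a negative only if the blood stays outside the larvae all night, so consider what happens in that tube before morning.

Blood could dry or clot onto the cuticle, but it is heparinized and in a closed tube, and removing surface residue is what you want to test anyway. Leftover meals aren't a concern in larvae that have never fed, and your untreated group covers colony contamination and primer cross-reaction. Nor would I expect a night at 35 °C to destroy a 120 bp mitochondrial target and hand you a falsely clean result.

The larvae themselves are harder to dismiss. At three weeks they are alive, hungry and ready for their first meal, and you are putting them in liquid blood at about skin temperature. Ticks tolerate immersion well, so you can't count on them drowning promptly. O. tholozani larvae are also rapid feeders, finishing in minutes rather than needing days of attachment. With their mouthparts bathed in warm blood for hours, they may well drink without any skin or membrane to pierce. Even a partial meal could be detectable by qPCR, and a brief bleach dip is meant to leave gut contents intact.

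None of your controls would distinguish that from a failed wash. The untreated larvae and blanks would be negative either way, and you might end up strengthening the bleach until it damages the very DNA you need from field ticks.

So I would expect cattle-positive larvae even with a perfect wash, possibly many, with strong signals from any that have visibly swollen or reddened. I think ingestion is more likely than not, though I can't predict the fraction. Run the soak with freshly freeze-killed, intact larvae instead, and leave some of those unwashed to show that the coating is detectable. The washed dead larvae should then be negative if your procedure works.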